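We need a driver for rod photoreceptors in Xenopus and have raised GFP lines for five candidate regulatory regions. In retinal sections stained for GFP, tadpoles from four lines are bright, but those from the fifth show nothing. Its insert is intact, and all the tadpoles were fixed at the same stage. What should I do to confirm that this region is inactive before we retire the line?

The usual first move is to section more tadpoles, but they would all look blank if this line had lost its rods or altered their identity. An intact insert and four bright lines cannot exclude that. Co-stain the fifth line for GFP and rhodopsin, beside a stage-matched positive line, and examine the photoreceptor layer. Normal rhodopsin without GFP supports no detectable activity at that stage. If rhodopsin is also missing while the control stains well, record the region as inconclusive, with tadpole counts, and test an independent line before rejecting it.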